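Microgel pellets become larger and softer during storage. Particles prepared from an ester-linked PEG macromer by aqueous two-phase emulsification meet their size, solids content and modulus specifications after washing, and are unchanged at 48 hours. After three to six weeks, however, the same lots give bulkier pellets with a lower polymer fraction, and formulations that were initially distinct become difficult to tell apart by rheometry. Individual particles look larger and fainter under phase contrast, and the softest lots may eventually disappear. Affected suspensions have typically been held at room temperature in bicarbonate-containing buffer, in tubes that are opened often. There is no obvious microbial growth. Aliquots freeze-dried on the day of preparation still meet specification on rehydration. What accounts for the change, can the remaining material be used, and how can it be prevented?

The most likely cause is hydrolysis of the ester linkages, accelerated by rising pH. Bicarbonate buffer loses carbon dioxide whenever a tube is opened and can drift to pH 8.5 or above, and base-catalysed hydrolysis runs roughly ten times faster per pH unit. As crosslinks break, particles swell, soften and lose optical contrast. Different formulations converge towards a low modulus, and the least crosslinked dissolve first. The freeze-dried aliquots survive because they have very little water available.

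To check, measure the pH of an affected supernatant immediately after opening and compare it with fresh buffer. For confirmation, split a rehydrated aliquot between pH 6, 7.4 and 9 at similar ionic strength, hold at 37 °C, and follow particle diameter for a week. The alkaline sample should swell fastest. A normal storage pH does not exclude hydrolysis, since some ester networks, particularly thiol-acrylate gels, degrade over weeks at pH 7.4.

Affected lots should not be used where size, stiffness, solids content or permeability matters. The cleavage is irreversible, and concentrating the pellet or changing the buffer will not restore the network. Use the freeze-dried aliquots or prepare fresh particles, retest any suspensions that still look normal, and review results obtained with material stored beyond the verified 48 hours.

For long-term storage, freeze-dry single-use aliquots on the day of preparation and keep them sealed with desiccant at −20 °C. Let them warm before opening to avoid condensation. Keep working suspensions at 4 °C in a bicarbonate-free buffer, such as 10 to 20 mM MES or phosphate with saline at pH 6 to 6.5, and exchange into assay medium just before use. Establish a shelf life by checking diameter and modulus weekly, bearing in mind that a 10% increase in diameter means about a 25% fall in polymer concentration. If months of wet storage are essential and degradability is not, switch to amide-linked PEG-norbornene or PEG-vinyl sulfone with an ester-free crosslinker.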